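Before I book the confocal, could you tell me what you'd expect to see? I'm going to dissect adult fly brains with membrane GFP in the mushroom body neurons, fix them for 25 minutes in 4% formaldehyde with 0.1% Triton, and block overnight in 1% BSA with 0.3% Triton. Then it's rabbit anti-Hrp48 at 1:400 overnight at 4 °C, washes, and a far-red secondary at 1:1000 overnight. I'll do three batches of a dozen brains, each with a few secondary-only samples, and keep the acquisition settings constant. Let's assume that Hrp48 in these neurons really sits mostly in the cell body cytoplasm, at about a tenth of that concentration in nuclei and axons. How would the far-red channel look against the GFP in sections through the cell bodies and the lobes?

Suppose the images misled me even though the secondary-only brains were clean. I'd first suspect the primary binding something else, which that control cannot reveal. To overturn a tenfold contrast, though, binding in nuclei or axons would have to approach the true cytoplasmic signal. Hrp48 is an abundant protein, and nothing in this conventional protocol suggests background that strong. Modest background would just soften the contrast, although I'd want a knockdown comparison before calling faint lobe staining specific.

I'd also consider whether overnight incubation leaves deep tissue understained. It might somewhat, but the Kenyon cell bodies are superficial, the brains have had a night in Triton, and any shortfall would only dim lobes that should already be faint.

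Through the cell bodies, I expect a far-red honeycomb of thin, bright cytoplasmic rings around dim nuclei. The rings will lie just inside the GFP outlines and often appear to overlap them, because these cells have so little cytoplasm. Neighbouring GFP-negative cells will probably stain too, since Hrp48 is widely expressed. With settings that keep the cell bodies below saturation, the lobes should be bright in GFP and weak or near background in far-red.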